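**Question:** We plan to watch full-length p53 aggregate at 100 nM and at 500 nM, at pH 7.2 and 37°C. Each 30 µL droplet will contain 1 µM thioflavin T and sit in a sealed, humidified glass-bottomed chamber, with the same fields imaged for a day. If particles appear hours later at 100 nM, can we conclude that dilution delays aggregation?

**Best answer:** Most people would ask about droplets drying out, but your sealed, humidified chamber covers that.

More interesting is that your reporter shares the droplet with a reaction in progress. A label can drive or restrain what it reports, much as an adamantane-bearing sugar, meant only to give macrophages a chemical handle, also activates them. Thioflavin T at 10 or 20 µM suppresses p53 aggregation, possibly by binding the assembling protein. At those doses, part of your delay could belong to the dye.

That takes enough dye to interfere, however, and you have 1 µM. For this protein, at your pH and temperature, that concentration reveals individual aggregates without significantly changing their formation.

So yes, if the delay holds across replicates, conclude that detectable aggregates form later in the more dilute sample. Run it as planned, with 1 µM dye in both.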